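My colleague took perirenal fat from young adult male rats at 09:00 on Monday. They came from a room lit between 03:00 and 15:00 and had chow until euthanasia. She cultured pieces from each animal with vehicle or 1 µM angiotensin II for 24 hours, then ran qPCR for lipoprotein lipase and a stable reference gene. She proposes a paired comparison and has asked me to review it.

Her approach is sound. Morning dissection can hide suppression when it coincides with lights-on, probably because the fat then has little phospholipase C β4, even in fed animals. Her lights came on at 03:00, however, so 09:00 was already six hours into the light phase, a suitable time.

She should proceed as proposed. For each sample, she should subtract reference Ct from lipoprotein lipase Ct, then compare treated and vehicle values with a paired t test. The mean treated-minus-vehicle difference is ΔΔCt, and she can report 2^(−ΔΔCt) with its confidence interval.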